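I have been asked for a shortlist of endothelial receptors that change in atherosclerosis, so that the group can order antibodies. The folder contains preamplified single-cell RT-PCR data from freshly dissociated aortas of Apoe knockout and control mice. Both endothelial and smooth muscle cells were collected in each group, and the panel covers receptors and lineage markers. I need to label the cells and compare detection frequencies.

Every frequency depends on whom I count as endothelial. My reflex would be to discard anything with Myh11, but aortic endothelium can carry a little in every cell, and preamplification reveals it. I could lose my entire denominator. This background is not widely documented, so I will look for it first.

Separately for each condition, I will plot Myh11 Ct in Cdh5-positive candidates beside true muscle. Where the midpoint of their medians sits in a clear gap, I will keep candidates with later or undetected Myh11, setting aside overlaps and removing Ptprc-positive cells. Survivors should generally show Gpr116 and Eltd1, with little Lgr6 or Mrgprf. Strong signals from both lineages suggest doublets.

I cannot simply borrow the control cutoff, since atherosclerosis lowers Myh11 and Lgr6 in muscle, and Cdh5 and Gpr116 in endothelium. I will count losses by marker and group.

Only then will I rank receptors, distrusting any that follow residual Myh11 or drop out when the cutoff moves a cycle or two. Faint Myh11 alone will not justify claiming a mesenchymal transition.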